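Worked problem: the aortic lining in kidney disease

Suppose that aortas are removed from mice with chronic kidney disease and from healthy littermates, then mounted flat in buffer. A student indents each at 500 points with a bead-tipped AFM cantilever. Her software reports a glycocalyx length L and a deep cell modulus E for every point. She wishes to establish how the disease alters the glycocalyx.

She should first decide which points have a coat at all. Uncoated cells still yield a fit, with misleadingly small L and large E, so averaging everything would disguise spreading gaps as shortening. She clusters log L against log E with a two-component Gaussian mixture. The share in the long, soft group is each mouse's coverage, and only that group's lengths enter its logarithmic average. She compares these two outcomes separately. Because the procedure is only lightly tested, she also maps the labels and distrusts them if they resemble random speckle.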